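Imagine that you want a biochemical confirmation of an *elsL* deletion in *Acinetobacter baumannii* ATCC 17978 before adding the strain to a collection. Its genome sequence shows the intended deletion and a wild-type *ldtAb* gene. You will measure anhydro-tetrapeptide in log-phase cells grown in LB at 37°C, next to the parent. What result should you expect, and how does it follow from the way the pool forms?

Start from a balance: change in the pool equals import minus removal. ElsL removes tetrapeptide by trimming it, keeping the wild-type pool below detection. Take away that trimming while import continues, and the pool grows.

Reasoning backward from a large pool can fail in an unidentified mutant, since LdtAb loss also enlarges it, probably by changing what the wall supplies. Here the sequence shows that *ldtAb* is intact and *elsL* is gone, so that alternative is excluded. Run the ordinary comparison, and accept a clear anhydro-tetrapeptide peak, absent from the parent, as confirmation.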